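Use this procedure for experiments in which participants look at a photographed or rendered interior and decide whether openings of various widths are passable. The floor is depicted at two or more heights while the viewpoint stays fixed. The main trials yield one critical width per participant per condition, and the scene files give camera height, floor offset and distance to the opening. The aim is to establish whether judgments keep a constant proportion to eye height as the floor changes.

1. Reserve time after the main trials to measure each participant's perceived eye level in every scene. This is the essential step. Camera height minus floor offset can misstate experienced height, because perceived eye level may sit well above or below the vanishing point. It can also rise by roughly a quarter to half of the floor offset, making the geometric ratio increase even when scaling holds.

2. Keep posture and viewing geometry unchanged, and fix the opening at one width, such as 90 cm. The measurement must describe the view in which the judgments were made.

3. Have the participant place a thin horizontal line at their apparent eye level six to ten times per condition, and take the mean. Start half the settings at the top and half at the bottom to balance starting-point effects.

4. Randomize scene order and include a blank screen. These precautions guard against order effects and expose biases unrelated to the scene.

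5. Measure h, the on-screen distance from that condition's doorway base to the mean line. For a vertical screen, convert it to scene units with H = hD/d, where D is the simulated doorway distance and d is the viewing distance.

6. Note the line's position relative to the vanishing point separately, because a falling H can conceal a rising eye level.

7. Divide each critical width A by its own H, and also by geometric eye height. Use two lengths or two visual angles so that the units cancel.

8. Compare each ratio across conditions within participants, with confidence intervals, because scaling predicts constancy. Also calculate (ΔA/A)/(ΔH/H) relative to baseline, and repeat with geometric height. Full scaling gives one.

9. Report both ratios, since scaling to subjective height is still a hypothesis. Floor texture and other size cues may explain leftover differences. Describe the display too, because geometry sometimes suffices in real rooms and nonimmersive desktop displays may give no eye-height effect.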